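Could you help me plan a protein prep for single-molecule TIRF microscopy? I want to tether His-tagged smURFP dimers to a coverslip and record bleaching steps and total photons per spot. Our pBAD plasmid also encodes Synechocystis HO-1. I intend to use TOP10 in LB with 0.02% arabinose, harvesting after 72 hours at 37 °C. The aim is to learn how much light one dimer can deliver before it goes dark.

Make sure the dimers are full of biliverdin before you count anything. Under your planned induction, only about one chain in five may carry it, even with HO-1 present. Empty dimers would be invisible and half-filled ones would bleach in one step, tempting you to conclude that a dimer holds just one chromophore. In fact, both sites can fill.

1. Set up small cultures at 0.002% and 0.02% arabinose, keeping everything else the same. This is the change that counts most, since the lower dose can bring occupancy to about nine chains in ten. How reproducibly it does so is still open, so keep both cultures in the comparison.

2. Purify each on nickel resin and measure yield and A642/A280. A higher ratio means more chromophore per protein. Expect less protein from the lower dose, which should matter little for single-molecule work.

3. If the ratio is better and the amount is adequate, make your working batch at 0.002%.

4. Fill the remaining sites, because even a mostly loaded batch can contain half-filled dimers. Combine 40 µM of the weakly induced protein with 400 µM biliverdin in PBS plus 10% fetal bovine serum, and shake for 24 hours at 37 °C. Don't count on this to repair a strongly induced batch, as that use hasn't been demonstrated.

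5. Run the mixture over nickel resin again to remove free biliverdin.

6. Measure the fraction of chains with covalently attached biliverdin by intact-protein LC-MS. The absorbance ratio only ranks preparations, and interpreting bleaching steps requires the actual fraction.

Allow the extra day for incubation, and start collecting traces once the mass spectrum shows that nearly every chain is loaded.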